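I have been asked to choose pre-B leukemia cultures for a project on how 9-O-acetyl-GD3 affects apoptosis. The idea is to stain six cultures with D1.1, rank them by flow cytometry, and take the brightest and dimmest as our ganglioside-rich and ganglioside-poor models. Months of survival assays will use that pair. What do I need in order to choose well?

The pair has to differ in the lipid, and brightness alone cannot tell me that. On blots of pre-B leukemia cells, D1.1 detects many proteins, with bands near 75 and 100 kDa, the latter containing nucleolin. The likely explanation is that their O-acetylated sugars resemble the ganglioside's. If proteins also bind antibody on intact cells, my brightest culture might not be the richest in lipid.

I will label the flow ranking "D1.1 reactivity" and extract lipids from equal cell numbers of all six cultures. I must leave out alkaline cleanup, since it would strip the O-acetyl group. My first attempt will be thin-layer chromatography with immuno-overlay, beside a dilution series of a 9-O-acetyl-GD3 standard. D1.1 is appropriate there because it is probing separated lipids.

A band matching the standard will establish that the ganglioside is present, though not how much of the cell staining it explains. I do not need that share to select models. I will pick the pair from the lipid comparison, even if the flow ranking disagrees.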